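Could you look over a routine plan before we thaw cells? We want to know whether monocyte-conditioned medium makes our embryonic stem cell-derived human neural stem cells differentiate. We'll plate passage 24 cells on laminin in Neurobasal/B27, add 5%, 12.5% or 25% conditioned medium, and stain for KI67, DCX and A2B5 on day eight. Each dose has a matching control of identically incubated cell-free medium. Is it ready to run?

Most people would worry that the added medium has effects of its own, but your matched controls account for those.

My concern is that you are asking what cells can do under just one set of culture conditions. Their surroundings and history can silence one response while sparing another, so an assay can look functional and still miss the effect you want.

Your conditions are Neurobasal and passage 24. KI67 will probably fall while DCX and A2B5 barely move, and you could wrongly conclude that monocytes only slow division.

Neurobasal/B27 can mask the rise in both differentiation markers even as proliferation drops. Separately, by passages 20–30 the glial A2B5 response can vanish and the DCX response can shrink by about a third. Nobody knows why, and the evidence comes from one line, so check it in yours.

Thaw cells below passage 10, and run KnockOut DMEM/F-12 with 2% B27 beside your usual medium, using one conditioned batch for both. Keep your doses and controls, and add a known differentiation inducer in each base. Believe flat markers only if they stay flat in these younger cells, across media in which the inducer works.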